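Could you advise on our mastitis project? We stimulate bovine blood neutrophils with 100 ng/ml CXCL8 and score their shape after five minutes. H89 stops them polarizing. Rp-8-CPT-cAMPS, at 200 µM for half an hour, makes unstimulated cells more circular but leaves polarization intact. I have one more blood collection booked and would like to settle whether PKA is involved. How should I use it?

Spend it chiefly on weaker stimulation. Leave the Rp treatment unchanged and run CXCL8 at 100, 50, 30 and 25 ng/ml, looking for inhibition wherever vehicle cells still polarize convincingly. Score every group against its own unstimulated sample.

Your resting cells suggest that the drug gets in. However, it must compete with cAMP, and strong stimulation may supply enough to overcome it. H89 binds the ATP site and avoids that contest, so dismissing it as nonspecific is premature. Even Gi-coupled receptors can raise cAMP, as CXCL12's does within seconds in CEM T cells, partly through calcium.

At full CXCL8, also compare cell-permeant Ht31 (20 µM, one hour), which unanchors type II PKA, with its inactive control.

I would implicate PKA if low-dose inhibition and Ht31 agree and PKA activation precedes polarization. Report both doses. This approach rests largely on one human line, so arrange early cAMP and PKA measurements in your cells, with and without antagonist. Should polarization survive verified PKA suppression, turn to other H89 targets.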